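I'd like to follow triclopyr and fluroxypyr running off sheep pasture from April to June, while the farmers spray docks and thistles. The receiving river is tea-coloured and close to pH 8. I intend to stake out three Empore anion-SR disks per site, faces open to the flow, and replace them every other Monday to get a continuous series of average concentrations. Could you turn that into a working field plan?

River water can begin to weaken an exposed disk in roughly a week, making it awkward to process. Whether that happens in the field is an open question, since there are only anecdotal tank observations to go on. However, exposed disks can also equilibrate earlier and give noisier results, so your averages give you a second reason to protect them.

1. Condition each disk and secure a 0.2 µm polyethersulphone membrane over it. Your herbicides will pass through with no noticeable lag and hardly any retention.
2. Let the fastest-equilibrating compound set the schedule. In brisk tank flow at 16–18 °C, fluroxypyr can reach half of equilibrium on covered disks in about six days, staying nearly linear until about day 10. Fourteen days is too long to assume linear uptake.
3. Divide each collected mass by the days deployed and by a covered-disk sampling rate appropriate to your river.
4. Before using any disks bare, compare their condition with covered neighbours on days 4, 7 and 14.

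For this spring, deploy covered triplicates and change them every Monday.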